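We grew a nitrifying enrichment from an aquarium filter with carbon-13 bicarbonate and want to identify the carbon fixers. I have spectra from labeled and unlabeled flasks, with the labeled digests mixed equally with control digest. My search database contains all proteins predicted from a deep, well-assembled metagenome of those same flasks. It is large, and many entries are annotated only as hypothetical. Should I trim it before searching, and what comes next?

Keep the whole database. Strict trimming beforehand matters when entries are de novo predictions from spectra, because errors fitted to those spectra can take matches away from true peptides of equal mass. Your entries were predicted from the flasks' own DNA, so that source of competition is absent, and dropping hypothetical proteins would discard real sequences. Add contaminants and decoys, run a normal tryptic search at a 1% false discovery rate, and calculate incorporation with MetaProSIP. Then assign the reproducibly labeled peptides to taxa, using the unlabeled flasks as your baseline.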